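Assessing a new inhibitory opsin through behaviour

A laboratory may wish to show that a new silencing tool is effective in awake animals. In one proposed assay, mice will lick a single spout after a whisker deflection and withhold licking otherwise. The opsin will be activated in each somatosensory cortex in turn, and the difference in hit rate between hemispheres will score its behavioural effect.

That score assumes that ipsilateral silencing is neutral. In two-port whisker detection, it biases mice toward "yes" while contralateral silencing biases them toward "no", widening the difference. Bilateral silencing largely cancels the bias. For go/no-go tasks, only the contralateral bias is established, and laboratories' results also vary, so a local check is necessary.

Confirm suppression by recording, and score each side against intermixed laser-off trials, including catch trials without deflection. If ipsilateral hits or false alarms move, drop the between-hemisphere score and test whether silencing both sides cancels the shift.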